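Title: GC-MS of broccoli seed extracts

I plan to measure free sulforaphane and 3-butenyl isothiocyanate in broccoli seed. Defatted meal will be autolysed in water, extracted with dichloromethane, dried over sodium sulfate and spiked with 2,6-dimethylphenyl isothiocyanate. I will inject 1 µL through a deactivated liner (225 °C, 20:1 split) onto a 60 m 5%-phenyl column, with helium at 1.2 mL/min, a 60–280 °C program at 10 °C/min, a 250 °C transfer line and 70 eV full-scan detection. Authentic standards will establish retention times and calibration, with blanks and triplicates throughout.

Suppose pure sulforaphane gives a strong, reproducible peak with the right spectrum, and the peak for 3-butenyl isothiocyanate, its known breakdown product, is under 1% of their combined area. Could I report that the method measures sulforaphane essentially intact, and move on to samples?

Let's follow sulforaphane through the instrument and ask where its breakdown product would appear. Comparing two peak areas works for compounds that decompose in the inlet and then survive the column. Sulforaphane, however, is an alkyl sulfoxide, and heat alone can make it eliminate methanesulfenic acid to give 3-butenyl isothiocyanate anywhere along the path.

The inlet is the obvious suspect, but a 20:1 split clears it in roughly a second or two. Product formed there would give a sharp peak at the normal retention time, so a result under 1% largely clears the inlet. Different detector responses are unlikely to disguise a large loss. The transfer line is hotter, but passage is brief, and extensive breakdown there should distort the spectrum.

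The column is harder to dismiss. With 60 m at this flow and ramp, we can roughly estimate that sulforaphane elutes at 210 to 230 °C, after several minutes above 170 °C. That could be far more damaging than the inlet. Product formed along the way travels partly as the slow parent and partly as the fast alkene, so it arrives smeared between the two peaks, where integration treats it as baseline. Surviving sulforaphane still gives a strong, reproducible peak with the correct spectrum. Even calibration could look linear, because a constant fractional loss preserves proportionality. That might permit usable quantification, but it would not demonstrate intact passage.

I would therefore hold the claim and add one check before running samples. We inject the same standard and internal standard under conditions giving substantially cooler elution, ideally on a short, thin-film column, with the inlet unchanged. We then compare the sulforaphane to internal standard ratios and the m/z 72 and 113 traces between the peaks. Matching ratios and flat traces would support "essentially intact", whereas a raised plateau that shrinks as the ratio rises would indicate column breakdown. I am confident the present test could miss this loss, though unsure how large it is.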